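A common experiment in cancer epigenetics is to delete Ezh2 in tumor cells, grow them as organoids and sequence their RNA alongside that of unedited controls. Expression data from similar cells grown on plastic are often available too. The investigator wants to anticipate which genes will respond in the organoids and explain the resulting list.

These expression changes arise from uneven loss of the repressive mark H3K27me3, and they depend on the culture system. In mouse lung adenocarcinoma, deletion activates Hox genes in monolayers but leaves them silent in organoids and tumors. The organoids retain the mark at Hox and other master-regulator promoters, while lineage genes that lose it, such as Foxp2, rise. Therefore, predict from the same culture format, compare genotypes within each system, and match induced genes to lost peaks. In other tissues, check Hox counts and promoter H3K27me3 before assuming this pattern.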